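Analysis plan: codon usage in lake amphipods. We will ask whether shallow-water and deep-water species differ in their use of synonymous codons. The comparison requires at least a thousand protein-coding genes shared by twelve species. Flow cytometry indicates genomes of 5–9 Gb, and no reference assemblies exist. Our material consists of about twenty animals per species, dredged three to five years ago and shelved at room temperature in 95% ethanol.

Labelling this material "DNA only" would waste most reads on noncoding sequence and overlook RNA that may still assemble. Similarly stored spiders can yield thousands of shared genes. Because amphipods are unproven, we will first pilot a few animals, including the oldest, and retain vouchers. Each will be blotted, ground whole over liquid nitrogen, and extracted in 900 µl of TRIzol with 8 µl of glycogen, scaled to size. We will sequence amplified cDNA from the best extracts, assemble it, remove contaminants, and assess BUSCO recovery. Only repeated failure will trigger DNA sequencing or new dredging.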